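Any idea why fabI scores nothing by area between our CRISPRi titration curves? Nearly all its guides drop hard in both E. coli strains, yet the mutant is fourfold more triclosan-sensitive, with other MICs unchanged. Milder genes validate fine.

Most likely fabI is so sensitive to knockdown that only your weakest guides can show a difference. The rest push both strains to the floor, so the curves mostly overlap and the area between them is tiny, even if the mutant needs more FabI. The selective triclosan shift and your success with milder genes both fit this.

Refit without forcing the curves through no effect at zero predicted strength, since the weakest guides can still repress. Take mutant minus parent fitness at zero, or at the weakest shared strength if no guides lie near it, and bootstrap guides and replicates for a 95% interval. An interval wholly below zero suggests the mutant is more sensitive.

Check the raw counts too, since one mispredicted guide can move that score:

- If even the weakest guides have counts near zero in both, the pseudocount is setting your fitness values. Sequence an earlier sample, ideally after three to five doublings.
- If counts are measurable, look for several weak guides dropping further in the mutant. If they are equally costly in both, use less inducer or more heavily attenuated guides.
- If guides are already scarce at the start, leaky dCas9 is depleting them early. Shorten the preculture and tighten repression.

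The most direct experiment is to put two weak fabI guides, a strong one and a non-targeting control into each strain, then run triplicate growth curves across about eight inducer concentrations, including zero. Normalize each strain to its own control. I'd expect weak guides to slow the mutant at lower induction and the strong guide to impair both. RT-qPCR at that dose will show whether knockdown is comparable.

If the curves still match across a well-sampled transition, the effect may be specific to triclosan. Unchanged MICs for other drugs argue against general permeability or efflux changes, but an unrelated FabI inhibitor active in your strains, or a titratable fabI promoter, would test target dependence independently.

Other sensitive genes share this blind spot, so score every gene both ways and report the union of hits. Label any whose weakest guides saturate in both strains as unresolved.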